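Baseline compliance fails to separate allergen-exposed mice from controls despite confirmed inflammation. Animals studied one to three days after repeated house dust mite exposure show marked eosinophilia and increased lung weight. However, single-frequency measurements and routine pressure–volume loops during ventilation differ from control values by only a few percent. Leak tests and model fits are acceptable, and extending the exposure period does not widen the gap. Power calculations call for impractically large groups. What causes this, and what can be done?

The most likely cause is that routine measurements are insensitive to this kind of injury. They can look nearly normal when compliance measured from the degassed state is about a third lower. Tidal oscillations and partial loops start from an already inflated lung, and inflamed lungs probably hold less air at that starting pressure, which hides the loss. The inflammation is also patchy, and the preceding deep inflations reopen unstable regions. Longer exposure and higher peak pressures do little to overcome this.

Make compliance from a full-range pressure-volume curve your primary outcome, so that every lung starts empty. After routine measurements, ventilate the deeply anesthetized mouse with 100% oxygen for five minutes, then occlude the trachea for about five minutes to allow gas absorption. Inflate slowly to a fixed limit of 40 cmH2O, deflate to about minus 10 cmH2O, and record two further cycles. Compare deflation compliance over a fixed range, such as 3 to 8 cmH2O, along with the first inflation limb, total lung capacity and residual volume. The procedure is terminal and must precede lavage. Incomplete degassing underestimates volumes, so flush all room air from the circuit. The deficit may vary with strain and sex, so pilot both methods in the same four to six animals per group, then recalculate power. Lower compliance may reflect fluid occupying airspaces, which fits your heavier lungs, so it does not prove tissue stiffening.

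Recruitment may also be erasing a real deficit caused by airway closure. To test this, measure elastance before a deep inflation and repeatedly for five minutes afterward, at a PEEP of 3 and then 1 cmH2O. A faster rise in exposed mice indicates greater closure and can itself serve as the endpoint. Existing files are also worth checking for changes in inspiratory capacity, tissue damping and hysteresis, although normal values do not exclude a full-range deficit.

Only if neither approach separates the groups should you accept that baseline compliance changes little in your animals. Then use a nebulized methacholine dose response, typically 3 to 50 mg/mL at 24 hours after the last exposure, which usually gives a much larger difference, although it measures responsiveness rather than resting stiffness. Run it in separate animals from the full-range curves, because residual constriction distorts them.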